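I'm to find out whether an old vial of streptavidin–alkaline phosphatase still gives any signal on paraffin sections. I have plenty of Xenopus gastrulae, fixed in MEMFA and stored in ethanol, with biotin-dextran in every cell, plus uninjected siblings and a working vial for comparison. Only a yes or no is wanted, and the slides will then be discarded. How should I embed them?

These are small, densely filled specimens, the sort whose middles may keep an old solvent and fail to take up the embedding medium. Yolk probably holds alcohol in that way. For a lineage map, I would give 12–16 hours of xylene before the hour in wax at 65°C, since that is reported to produce better sections.

With brief clearing, some centres may well crumble. But every cell carries the label, so any surviving rim or scrap can show whether the conjugate works. Missing yolk can't turn a stained scrap into an unstained one, and I'm not recording positions.

I'll dehydrate, clear for the usual half hour, infiltrate for an hour and cut. Then I'll stain neighbouring sections with the two vials, with uninjected tissue alongside, and look for colour.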